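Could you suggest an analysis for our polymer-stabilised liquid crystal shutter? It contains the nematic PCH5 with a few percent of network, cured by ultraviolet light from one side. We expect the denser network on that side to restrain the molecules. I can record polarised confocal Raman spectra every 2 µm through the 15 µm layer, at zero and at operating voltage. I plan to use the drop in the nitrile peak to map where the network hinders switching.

Pair the nitrile peak with a polarisation-insensitive band of PCH5 itself in every spectrum. Driving the shutter changes its refractive index, and thus the focal volume, by an amount that varies through the layer. An uncorrected map could show exactly the gradient you expect for purely optical reasons.

1. Rotate the laser polarisation on uniformly aligned, untwisted PCH5. Choose a band that remains constant while the nitrile oscillates and that has no polymer peak beneath it. I cannot promise that the 625 cm⁻¹ reference used for 5CB has an equivalent here.

2. Use a thin coverslip and a small pinhole, with polarisation along the resting alignment.

3. From nitrile intensity S and reference intensity N, compute R = (S_off/N_off)/(S_on/N_on) at every step. Plot N_off/N_on alongside it to see the optical contribution.

4. Carry the reference noise into your error bars, and look for a gradient remaining in R. Check zero-voltage S/N as well, since the starting order may vary.

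If no band passes the rotation test, the nitrile drop alone cannot locate hindered switching.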